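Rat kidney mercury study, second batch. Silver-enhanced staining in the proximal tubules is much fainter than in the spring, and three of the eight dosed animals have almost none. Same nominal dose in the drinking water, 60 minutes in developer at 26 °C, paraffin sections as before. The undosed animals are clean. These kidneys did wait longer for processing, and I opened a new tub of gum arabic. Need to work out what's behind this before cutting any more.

My first suspect is the longer wait. Prolonged storage in formalin, especially if it has turned acidic, can reduce stainable mercury, and any delay before fixation lets proximal tubules autolyse. That could also explain the differences between animals, so check whether the three worst waited longest. The gum is a close second, because lots vary in how much they slow development, and a slow developer can make weaker kidneys look blank. Clean undosed animals don't distinguish the two.

One run should separate them. Take spare sections from a strong spring kidney, a faint new one and a nearly blank one, cutting just these if you have none. Develop them side by side for 60 and 90 minutes at 26 °C with an undosed control, using both old and new gum if any old remains. Make the silver and hydroquinone solutions fresh, and check the temperature in the jar.

If the spring tissue is faint only with the new gum, change lots or extend development until it matches its original slide. Make sure the new stock was fully dissolved over several days and is the same strength. If it is faint with both gums, check the silver lactate, hydroquinone and buffer pH, which should be about 3.5 to 3.8.

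If the spring tissue stains normally, the difference lies in the new kidneys, and the third possibility is that they took up less mercury. Rats may drink less of the dosed water, and mercury can be lost from solution in the bottles. Check intake records, body weights and stock preparation, and look at an H&E for autolysis or shed tubular cells. Then measure total mercury in both batches, ideally in frozen tissue. Similar levels point to lost stainability. Lower levels point to dosing, or to leaching if you only have fixed tissue.

If storage is responsible, longer development may help, but use measured mercury to compare batches. Next time, fix promptly for a standard 24 hours or so and include a spring section in every run.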